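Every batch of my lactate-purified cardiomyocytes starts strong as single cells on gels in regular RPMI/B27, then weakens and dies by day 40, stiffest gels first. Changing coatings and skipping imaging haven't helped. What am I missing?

My best bet is the return to regular RPMI/B27. In glucose, single cardiomyocytes can start stronger, then weaken and die sooner, especially on stiff gels, perhaps because they stay less oxidative. Try keeping them in lactate from selection through replating to day 40, with no glucose recovery: glucose-free RPMI with glutamine, B27 with insulin and 4 mM sodium DL-lactate, changed every two days. Results vary between labs, so test it on your line first, and still expect substantial losses.

Next I'd suspect mechanical load. Isolated cardiomyocytes beat for weeks without support from neighbours or stromal cells, and stiffer gels promote myofibril damage and detachment. The third possibility is that the protein is pulling off the gel, which changing coatings won't fix if the linker stays the same. Replace sulfo-SANPAH with an NHS ester incorporated into the gel, if that's your chemistry.

To separate these, split one batch across soft and stiff gels with regular medium, continued lactate, or enough mavacamten to damp contraction (start near 0.5 µM, and wash out before measuring), plus a monolayer control. Track force and survival to day 40, since glucose may look better early. Rescue by lactate implicates medium, rescue by mavacamten implicates load, and a failing monolayer points to medium or selection. Cells peeling while still beating suggest anchoring.

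If lactate doesn't help, try a DMEM-based maturation medium with albumin-bound fatty acids, carnitine, creatine and taurine, since RPMI/B27 is low in calcium and fatty acids. Or keep selection to about four days, age them as a monolayer, then replate onto roughly 10 kPa gels five to seven days before each measurement. If you must follow the same cells throughout, use softer gels with half changes of medium conditioned by cardiac fibroblasts.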